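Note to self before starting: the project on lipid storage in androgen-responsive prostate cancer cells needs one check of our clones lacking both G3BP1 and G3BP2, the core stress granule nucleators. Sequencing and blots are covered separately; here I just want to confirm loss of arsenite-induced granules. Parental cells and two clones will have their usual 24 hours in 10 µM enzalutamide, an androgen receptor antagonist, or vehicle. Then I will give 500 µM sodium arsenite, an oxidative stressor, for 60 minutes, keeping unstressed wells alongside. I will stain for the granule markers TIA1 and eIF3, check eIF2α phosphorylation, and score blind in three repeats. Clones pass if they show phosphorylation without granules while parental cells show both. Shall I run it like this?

The comparison is between parental cells and double knockouts, and the question is whether anything other than G3BP loss could produce a misleading pass or failure.

One possibility is that the clones sense arsenite less well, through clonal variation or altered redox state, and so lack granules because they never mount the stress response. The eIF2α phosphorylation requirement, read against unstressed wells, addresses that. Two independent clones also make a chance peculiarity an unlikely explanation.

Enzalutamide could change translation, growth or granule assembly in androgen-responsive cells. However, every line has a vehicle arm, and parental cells receive the same pretreatment. If the drug suppressed granules, the parental wells would reveal it and the pass criterion would not be met. Any granules caused by the drug alone would appear in the wells without arsenite.

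Removing G3BP also removes the most commonly used granule marker, but the stains here are TIA1 and eIF3, which remain available in the clones. Parental cells show that both stains work, and requiring cytoplasmic foci with both markers is the natural way to distinguish granules from nuclear TIA1 or stray puncta. Differences in lipid droplets might change the look of the cytoplasm, but droplets would generally exclude these markers and are unlikely to hide a full granule response.

The remaining question is whether this stress can bypass G3BP. It is established knowledge of the system that osmotic stress and heat can produce granules without both paralogues, whereas arsenite-induced granules depend strongly on them. An hour at 500 µM is a conventional, strong challenge, so it suits the claim being tested. Whether the proteins are truly absent is handled by the sequencing and blots, and no conclusion about lipid storage rests on this assay.

None of these alternatives survives the controls already included. Parental cells will very probably show phosphorylation with granules, and true double knockouts phosphorylation without them. The experiment should be run as written.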